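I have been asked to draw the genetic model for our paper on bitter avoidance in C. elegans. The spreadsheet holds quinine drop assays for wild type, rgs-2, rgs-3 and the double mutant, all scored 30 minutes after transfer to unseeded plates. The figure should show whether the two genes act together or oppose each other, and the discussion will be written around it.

My arrows depend on the direction of each phenotype, and this spreadsheet cannot settle that. These mutants go from looking defective to looking hypersensitive as time off food increases. The singles switch by about 30 minutes, while the double needs 45 to 60. Even with identical handling, I could be comparing strains on opposite sides of the switch and drawing suppression where there is only a delay.

Before drawing, I need all four genotypes tested at 10, 30, 45 and 60 minutes with buffer, 1 mM quinine and 10 mM quinine. Each point needs separate worms, with at least 40 per condition over three days. For each dose, I will subtract the wild-type fraction reversing from the mutant fraction at the same time, plot the differences and test for a genotype-by-time interaction. Any curve still rising needs later points.

Those timings rest on limited evidence, so our own curves will decide the figure. If the double reaches the same hypersensitivity later, I will not draw the genes as opponents.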